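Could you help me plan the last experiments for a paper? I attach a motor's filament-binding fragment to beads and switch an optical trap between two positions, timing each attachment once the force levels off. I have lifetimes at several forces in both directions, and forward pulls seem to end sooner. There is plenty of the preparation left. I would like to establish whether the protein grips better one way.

First repeat the measurement with slow ramps. Jumps can create asymmetry, possibly because the loading spike alters the bond, so matching plateau forces is insufficient. This is known from only one dynein fragment, so test yours.

Fix the trap and sweep the stage both ways at 5–6 pN/s, keeping attachments that begin at zero force. Calculate the release rate k(F) = r(F)p(F)/S(F) from the measured loading rate r, rupture-force density p and surviving fraction S. Overlay ramp and jump rates for each direction. If they disagree, report the asymmetry as protocol dependent.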